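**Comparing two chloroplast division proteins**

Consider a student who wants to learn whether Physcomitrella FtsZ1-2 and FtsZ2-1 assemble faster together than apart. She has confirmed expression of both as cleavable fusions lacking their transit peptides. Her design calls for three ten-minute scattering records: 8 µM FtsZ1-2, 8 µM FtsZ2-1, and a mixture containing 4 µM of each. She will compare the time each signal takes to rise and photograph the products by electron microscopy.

The outcome depends chiefly on pH and salt. Copying the stroma or an Arabidopsis protocol seems natural, yet both moss isoforms aggregate near neutrality. Raising KCl, the customary remedy, also precipitates them. Her three records would then compare mixtures of polymer and precipitate.

She should extract the proteins in 25–50 mM glycine pH 9.5 containing 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, and cleave the fusions in the presence of 0.5 mM GDP. All three reactions then take place in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. KOH replaces NaOH throughout to prevent sodium inhibition. Assembly is started with 5 mM GTP at 25 °C and recorded at 350 nm.

A lag is expected for the individual isoforms. Her equal protein totals allow a fair test of whether mixing shortens it, provided that micrographs show filaments only when GTP is supplied. The formulation has had little independent testing, so she should verify solubility by centrifuging an aliquot. Any rate advantage applies to pH 10 and may not hold in vivo.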